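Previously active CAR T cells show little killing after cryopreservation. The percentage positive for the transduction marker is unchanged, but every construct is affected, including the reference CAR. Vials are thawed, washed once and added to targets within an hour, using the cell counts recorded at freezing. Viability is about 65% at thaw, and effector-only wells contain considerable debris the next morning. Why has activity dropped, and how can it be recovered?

You are probably adding far fewer functional T cells than you think, and testing the survivors before they have recovered. At 65% viability, with typical washing losses, a nominal 5:1 ratio is already 3:1 or less. The overnight debris suggests that more cells then die by delayed apoptosis. The marker percentage stays unchanged because transduced and untransduced cells die alike.

Thaw quickly at 37°C, dilute gradually into about ten volumes of warm medium, and spin at 300 g for 5 to 10 minutes. Rest overnight at 1 to 2 million cells/mL in complete medium with your usual cytokine, such as 50 to 100 IU/mL IL-2 or 5 to 10 ng/mL each of IL-7 and IL-15. A brief DNase I treatment helps if they clump. Then wash out the cytokines, recount, and set ratios by live, marker-positive cells. Thaw about two to three times what you need.

To confirm the cause, compare rested and freshly thawed reference CAR cells from one batch, both plated by live count at ratios from 10:1 to about 1:1. Include matched untransduced cells and, if available, unfrozen CAR cells. If recounting alone restores killing, the problem was mainly dose, and any further gain after resting reflects recovery. If activity remains low, allow 48 to 72 hours and stain for the CAR itself. If unfrozen cells fail too, check target antigen and the assay.

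That viability also suggests room to improve the freeze, since 80% or better is a reasonable expectation. Freeze healthy, growing cells at 10 to 20 million/mL in cold medium containing 10% DMSO, start cooling promptly at 1°C per minute, and transfer to liquid nitrogen the next day. Check whether these vials spent weeks at minus 80°C or warmed during handling.

If the bank won't recover with rest, restimulation may rescue enough for pilot work, but it changes the phenotype, so make fresh cells for comparisons between constructs.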